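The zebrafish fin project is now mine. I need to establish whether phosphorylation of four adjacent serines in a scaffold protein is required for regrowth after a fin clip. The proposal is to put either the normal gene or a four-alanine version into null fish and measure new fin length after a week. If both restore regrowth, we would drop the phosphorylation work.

I can't drop it on that result. Replacing a whole cluster can give a normal phenotype even when replacing part of it causes clear defects. That is established in yeast Ltv1 and untested for my scaffold, so I'll treat rescue by the four-alanine version alone as inconclusive.

I need several subsets, since different combinations can behave differently, and raising them later would cost months. I'll inject constructs changing the first, middle and last pairs alongside the full mutant, then compare every line with wild-type rescue and null fish before deciding the project's future.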